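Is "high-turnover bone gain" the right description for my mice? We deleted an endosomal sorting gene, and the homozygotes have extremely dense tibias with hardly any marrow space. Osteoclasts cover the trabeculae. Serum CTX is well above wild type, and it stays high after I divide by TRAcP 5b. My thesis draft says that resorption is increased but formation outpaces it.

**Accepted answer:** That description could have resorption backwards. Nearly inactive osteoclasts can coexist with more than twice the normal CTX, likely through sheer numbers. Your ratio offers no protection, because a sorting defect may cut TRAP secretion and shrink the denominator.

Watch the cells resorb, as you should for any such line. Lacking marrow, use spleens from about six young mice of each genotype. Put one million splenocytes in each well of a mineral-coated 24-well plate with 25 ng/ml M-CSF and 50 ng/ml RANKL, and refresh every second day. On day seven, strip with 10% bleach and measure the cleared area. Divide by the multinucleated TRAP-positive count in sister wells, giving one value per mouse. Also culture longer on bone slices and assay medium CTX to cover collagen breakdown.

Compare the mutant/wild-type ratio's confidence interval with a margin preselected from wild-type scatter. Provided osteoclasts form, an interval below it means failed resorption, while overlap means more mice. Even if it clears the margin on bone, your formation claim needs evidence such as calcein labeling.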